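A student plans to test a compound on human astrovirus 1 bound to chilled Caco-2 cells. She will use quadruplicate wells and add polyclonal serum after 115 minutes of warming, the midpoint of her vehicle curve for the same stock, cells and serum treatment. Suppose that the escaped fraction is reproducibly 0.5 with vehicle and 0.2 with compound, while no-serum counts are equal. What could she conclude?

A comparison at one moment depends on where that moment came from. Apparent rates reflect the procedure used to end a reaction, so a time transferred between procedures can miss the informative range. With astrovirus, choosing the 43-minute genome release half-time would leave controls sparse, because half-escape from serum takes about two hours.

That error requires a transfer, and there is none here. Her interval comes from an escape curve with the same virus, cells and stopping conditions, which is the proper source, and controls at 0.5 leave ample room to see a fall. Equal no-serum counts show that the compound has not simply reduced infection overall. She should keep the 115 minutes and read the result in the ordinary way: the compound delays escape, as expected of slower entry.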